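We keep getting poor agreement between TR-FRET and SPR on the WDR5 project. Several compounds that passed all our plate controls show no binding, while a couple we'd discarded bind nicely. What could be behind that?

I'd suspect your plate controls are misclassifying compounds, provided SPR gives the expected affinity for a reference such as OICR-9429. Check these in order:

1. The controls may reject real binders. Look up why those two were discarded. If the counter-screen uses dual-tagged WDR5, binding itself may change its signal. To check, retest the rejects on a tag-only control with the same protein concentration, antibodies and buffer, and send those that stay flat for SPR. If they were fluorescent or quenching, rank them by SPR.
2. The false positives may be aggregators, reactive compounds or metal contaminants, which tag controls can miss. Retest fresh, LC-MS-checked material with 0.01% Triton X-100, 1 mM DTT or a chelator your reagents tolerate, looking for lost potency.
3. The assays may measure different things. WDR5 has separate WIN and WBM sites, so a binder needn't displace your probe. Repeat SPR with saturating unlabelled peptide to see whether binding is blocked.
4. SPR may be missing binding. Amine coupling can damage the surface, so capture biotinylated Avi-tagged WDR5, apply DMSO correction and test to at least ten times the IC50 where soluble. Inject the reference at both ends of the run to catch surface decay.

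Start with the discordant compounds, using the same stocks, construct and buffer in both assays. If they still disagree, use ITC or ligand-observed NMR on untagged WDR5 to decide.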